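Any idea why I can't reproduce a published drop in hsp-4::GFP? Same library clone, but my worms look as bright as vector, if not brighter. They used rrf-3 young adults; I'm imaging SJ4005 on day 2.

My best bet is the strain difference. SJ4005 has ordinary RNAi sensitivity, whereas rrf-3 enhances it, so the same clone may give you too little knockdown to lower the reporter. Age is a close second, and the two could add up.

- Knockdown may be too weak in your background. Use fresh cultures on plates with 1 mM IPTG and carbenicillin, and feed from L1, or start with L4 parents and score their progeny. The closest match is to cross the reporter into rrf-3(pk1426), kept at 15 to 20°C because it loses fertility at 25°C.
- Day 2 may be too late. The ER stress response becomes less inducible early in adulthood, while GFP persists and gut autofluorescence rises, all of which can hide a drop. Image young adults, matched by stage in case the clone slows development.
- The conditions may differ. Basal hsp-4::GFP is dim, so if they used tunicamycin or another stressor, match the dose and timing.
- The clone may be wrong or inactive. Library wells do get mixed up, so restreak it and sequence the insert from a single colony.

The quickest check is one run in SJ4005 with vector, your clone and xbp-1 RNAi, imaged both as young adults and on day 2. Include a set given tunicamycin, typically 25 µg/ml for four to six hours, so there is plenty of signal to lose. If xbp-1 fails to block induction, fix the plates or feeding. If your clone works only in young adults, it's timing. If xbp-1 works but your verified clone fails at both ages, make the rrf-3 cross and compare the strains side by side, with qPCR for the target.

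Measure about 20 to 30 worms per condition at a fixed, unsaturated exposure before trusting the extra brightness. If it holds up, it could be real, since partial or prolonged knockdown may itself cause ER stress. A hit from an enhanced strain can occasionally reverse under ordinary RNAi, possibly because knockdown is shallower or misses neurons. If the strains go opposite ways against their own vector controls, dilute the clone with vector bacteria in rrf-3, where a rise above control would suggest that depth is the cause. If matching strain and age still gives no drop, ask the authors for their strain and test a mutant.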